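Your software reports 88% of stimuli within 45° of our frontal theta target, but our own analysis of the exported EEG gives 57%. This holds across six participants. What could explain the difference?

My best bet is that the two numbers measure different things. An online score typically uses the phase estimated from past data at the moment of triggering, whereas your offline estimate also uses what happened afterward. The first can be optimistic, and the second can be contaminated by the stimulus.

The quickest check is to plot a circular histogram of your offline errors for each participant, ideally for triggers with no stimulus delivered. If you have none, record five to ten minutes with the stimulus disconnected. I'd consider these causes, in order:

- The online score may omit prediction error. Errors will be centered on the target but broad, even without stimulation. Frontal theta is intermittent, so raise the amplitude threshold, require a couple of stable cycles and center the band on each person's peak.
- The evoked response may be leaking backward through your zero-phase filter. Accuracy will then recover without stimulation, and you should use those trials for validation.
- There may be an uncorrected delay, which shifts the whole histogram. At 6 Hz, 20 ms is already 43°. Check whether markers represent the command or physical onset, measure the lag with a photodiode or microphone, and compensate for it.
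- The signals or conventions may differ. Match the channel, reference and passband, and skip ICA for this comparison. Pass a synthetic 6 Hz wave through both pipelines to expose filter delays or different phase definitions. Also confirm that both mean ±45°.

Splitting trials by prestimulus theta amplitude is useful with the data you already have: if the gap closes when theta is strong, weak rhythm is the likely problem.

If it remains unexplained, send us one raw recording with its trigger log, settings and your script, so the estimates can be compared trial by trial. For publication, report offline accuracy on unstimulated trials, with mean error and circular standard deviation, rather than the 88%.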